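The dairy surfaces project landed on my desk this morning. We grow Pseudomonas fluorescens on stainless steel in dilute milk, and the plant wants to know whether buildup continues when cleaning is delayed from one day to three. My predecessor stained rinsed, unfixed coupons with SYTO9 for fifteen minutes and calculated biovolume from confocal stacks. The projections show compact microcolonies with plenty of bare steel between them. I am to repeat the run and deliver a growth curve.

What worries me is that voxel counting assumes each microcolony lights up throughout. If only its rim stains, I lose the most signal on the most heavily colonized coupons, and growth could pass for a plateau. Bare steel is no reassurance, because the cells are packed into clusters. I do not know whether this strain stains that way, so I must check.

First I will examine XZ and YZ views of the biggest three-day microcolonies. If their centers are dark, I will extend staining until they stop brightening, watching background on sterile steel. That may not cure it, since voids and light loss also darken cores.

Every coupon therefore needs two pieces. One gets imaged, with side views at each time point. The other gets about three minutes of sonication, scraping and rinsing, followed by cell counts on the pooled liquid. Cells per area equal concentration × pooled volume ÷ sampled area. I will check for leftover clumps and sonication damage.

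Should counts rise while hollow microcolonies give flat biovolume, my curve will come from the counts.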